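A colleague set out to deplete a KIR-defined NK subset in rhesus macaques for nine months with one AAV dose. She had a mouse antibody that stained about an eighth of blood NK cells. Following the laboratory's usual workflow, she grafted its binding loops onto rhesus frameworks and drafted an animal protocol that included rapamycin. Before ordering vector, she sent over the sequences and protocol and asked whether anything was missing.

What is missing is a pilot of the ungrafted antibody without rapamycin. Both precautions assume that macaques will reject mouse variable domains, yet those domains can support depletion for as long as she needs. Vectored HIV antibodies often fail, but their extreme somatic mutation makes them a doubtful precedent. Meanwhile, grafting endangers affinity and rapamycin perturbs NK cells.

She should restore the original variable domains on rhesus IgG1-LS and tag the heavy chain's C terminus. The cassette needs a CMV enhancer/chicken beta-actin promoter, a furin-P2A linker, and three 3′ untranslated miR-142 target sites. After choosing the best-expressing pair of native or codon-optimized chains, she should verify binding to each animal's allotypes. Seronegative animals then receive 3 × 10^12 genome copies/kg of AAV9 over six intramuscular sites.

Blood targets should largely disappear within about two weeks, with tag staining to exclude masking. A small anti-drug antibody bump near peak expression is no reason to intervene. Her graft becomes useful if that response accompanies plunging antibody levels and cell recovery. This approach rests on one antibody in SIV-infected animals, so her pilot must establish durability in healthy ones.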